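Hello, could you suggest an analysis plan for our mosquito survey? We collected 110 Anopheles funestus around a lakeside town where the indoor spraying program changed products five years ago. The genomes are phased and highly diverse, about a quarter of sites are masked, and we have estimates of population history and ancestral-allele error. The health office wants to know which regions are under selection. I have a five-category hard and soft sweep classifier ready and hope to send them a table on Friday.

Friday's table would probably omit many of the loci responding to the new spray. After five years, those alleles may well be short of fixation. If your classifier was trained on completed sweeps, it will file most partial hard sweeps under linked, even with the selected site squarely in the middle. Hardly any will surface as soft. The likely reason is that a spreading haplotype among diverse others mimics the edge of a fixed sweep. Partial soft sweeps, meanwhile, often pass as neutral.

First, and most important, expand to nine categories by including partial hard sweeps, partial soft sweeps and a linked category for each. Run about 2,000 simulations per category under the town population's history.

Second, cut each simulated region into 11 subwindows. Center the sweeps, and move selection to a random flanking subwindow for linked examples.

Third, spread partial sweeps' present frequencies uniformly from 0.20 to 0.99. Give soft sweeps initial frequencies of up to 0.20.

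Fourth, degrade the simulations to match your data, using your actual masks and ancestral-allele error rate.

Fifth, combine iHS and SAFE summaries with measures of diversity, the frequency spectrum and linkage. By itself, iHS is poor at pinpointing the target.

Sixth, normalize every measure across its subwindows, place related measures in adjoining rows, and fit a convolutional network.

Finally, challenge both classifiers with reserved simulations, keeping every sweep type and position distinct in the confusion matrix. Other groups have had mixed outcomes, so confirm the gain for your mosquitoes. If one allele frequency especially interests you, simulate it separately.

I would expect you to catch most partial hard sweeps, and around half of partial soft ones, while holding similar accuracy on your existing categories. Tell the health office that a target may sit in an adjacent window, and that introgression or balancing selection can also generate partial calls.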